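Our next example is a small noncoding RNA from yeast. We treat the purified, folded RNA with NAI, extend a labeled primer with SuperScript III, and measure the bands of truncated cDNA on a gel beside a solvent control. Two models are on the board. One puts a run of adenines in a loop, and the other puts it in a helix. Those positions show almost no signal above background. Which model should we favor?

If you hurriedly dismissed those faint bands as an assay artifact, you would lose the evidence that separates the models. That worry belongs to experiments in which TGIRT-III reads NAI adducts as mutations, where adenine can give the weakest response of the four bases. But look at what we measured. Truncated cDNAs report reverse-transcription stops, and flexible adenines generally give strong NAI signals in that readout. So subtract the control, normalize as usual, and read the quiet adenines as probably constrained. We favor the helix.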